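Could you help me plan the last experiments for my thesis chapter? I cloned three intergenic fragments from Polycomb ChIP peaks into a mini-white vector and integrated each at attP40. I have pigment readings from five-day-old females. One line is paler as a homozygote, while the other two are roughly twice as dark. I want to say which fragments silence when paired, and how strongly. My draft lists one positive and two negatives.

Each reading reflects both how mini-white behaves at that position and what your fragment does to it. The reporter alone can gain far more than twofold in homozygotes, by an amount that depends on the site. Your two negatives could therefore have substantial pairing-sensitive silencing (PSS). The paler line provides qualitative evidence of PSS, but its strength is still unknown.

1. Put the same vector, with no fragment, into attP40. This matters most. Baselines have not been measured widely enough for you to borrow one. Until you have yours, list the two darker lines as undetermined.

2. Collect heterozygotes and homozygotes of all four lines, keeping age and sex the same. Prepare replicate extracts of 30 to 50 heads so that pale genotypes are measurable.

3. Divide control pigment by test pigment within each zygosity. This repression index is above 1 for repression and below 1 for activation.

4. Score each fragment as (test heterozygote / test homozygote) / (control heterozygote / control homozygote), propagating all four errors. Values clearly above 1 indicate PSS, and values around 1 indicate little or none. Should the empty vector rise sevenfold, your doubling lines would score 3.5.

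5. Show the four pigment values and both indices beside each score, since either zygosity can move it. Flag readings close to background, which make the score imprecise.

6. Cross test and control lines into a Polycomb mutant background. If silencing depends on Polycomb, only the test lines should darken. Include transgene homozygotes, because heterozygotes may not respond.

7. Repeat at several sites, each with its own empty vector, before making general claims. A working element can score negative at one location.

In the chapter, present these as measurements of reporter output in adult eyes. They do not establish what the fragments do at their native loci.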